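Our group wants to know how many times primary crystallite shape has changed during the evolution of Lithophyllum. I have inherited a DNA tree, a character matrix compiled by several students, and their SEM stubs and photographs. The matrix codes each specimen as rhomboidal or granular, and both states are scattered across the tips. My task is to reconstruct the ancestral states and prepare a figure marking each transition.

Every transition I draw will depend on those codes, and the matrix does not say where each student looked. In this genus, one specimen can show neat rhomboids in its hypothallus and irregular granules in its perithallus, and usually in its epithallus too. Running the reconstruction now could turn differences in imaging position into evolutionary events. I need scores from one tissue first.

1. I will trace each code to its photographs. Any specimen scored outside the hypothallus, or in an unknown position, goes back under the microscope.

2. In an overview of the vertical fracture, I will locate the basal cells that met the substrate. If they are unusable, I will seek prostrate cells that overgrew an old conceptacle, close to its pore canal.

3. At high magnification, I will examine the contacts between hypothallial filaments. Only the outermost crystallites, parallel to the cell membrane, count. I will disregard secondary radial rods and the granular lumen coating.

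4. I will judge face-on views, watching for thin, crowded, sometimes layered rhomboids of about 0.3–0.4 µm. Apparent rods tracing the cell outline may just be plate edges.

5. Each new code will require agreement among several cells and will carry a tissue label. Perithallial grains alongside hypothallial rhomboids will not count as a second state.

6. For specimens lacking hypothallus, I will inspect meristem and epithallial side walls. Clear shapes will be noted separately, and irregular grains alone will become missing data.

Then I can reconstruct states from the hypothallial scores. Few changes, or none, may remain, since close relatives can share a shape.

The case for this tissue rests on a narrow set of qualitative observations, and other groups' findings are inconsistent. I will photograph both tissues in specimens from several branches to see whether the contrast holds in ours.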